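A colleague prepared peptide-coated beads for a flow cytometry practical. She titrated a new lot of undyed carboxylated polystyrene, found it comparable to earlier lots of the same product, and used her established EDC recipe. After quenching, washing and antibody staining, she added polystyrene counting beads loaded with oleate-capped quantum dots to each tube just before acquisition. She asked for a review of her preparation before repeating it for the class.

Titration values come from counting groups that protons can reach, which makes them a reasonable consistency check between similar plain lots. They mislead when the beads being coupled carry oleate-capped dots, because those gather at the surface and can lower capacity without lowering the count. Such beads need a reporter that is bound, released and read in solution. Here the dots are confined to separate counting beads, which never undergo coupling. Her lot comparison and recipe are sound, and she should repeat the preparation with her usual staining controls.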